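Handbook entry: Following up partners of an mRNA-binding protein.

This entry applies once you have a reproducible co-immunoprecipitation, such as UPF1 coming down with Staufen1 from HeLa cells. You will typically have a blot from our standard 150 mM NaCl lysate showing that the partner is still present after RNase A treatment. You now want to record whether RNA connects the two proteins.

1. Adjust pairs of lysate aliquots to 150, 450 and 600 mM NaCl before digesting, because compact particles can shield bridging RNA in standard buffer.
2. Give one aliquot per pair 100 µg/mL RNase A and the other buffer, since salt alone can remove partners.
3. Incubate, immunoprecipitate and wash identically, so that the lanes are comparable.
4. Divide digested partner/bait by undigested partner/bait within each pair to isolate the enzyme's effect.
5. Judge at the highest salt whose control retains the partner. A drop there indicates an RNA bridge, even if nothing changed at 150 mM.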